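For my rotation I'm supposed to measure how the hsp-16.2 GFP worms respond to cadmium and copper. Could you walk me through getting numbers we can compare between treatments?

I would image synchronized worms at fixed settings and report mean GFP intensity per worm relative to untreated controls from the same day. Start with a pilot to find doses that leave at least 90% alive.

- Synchronize by bleaching or a timed egg lay, and grow at 20 °C to L4. Avoid starvation, crowding and warm benches, which add stress of their own.
- Wash and expose about 50 worms per well in 0.5 milliliters of K medium in a 24-well plate. Avoid M9, because phosphate precipitates these metals. Give every well the same amount of killed OP50, since bacteria bind metal.
- Try 0, 10, 30, 100, 300 and 1,000 micromolar cadmium chloride or copper sulfate, reading at 6 and 24 hours. Cadmium is carcinogenic, so wear gloves and collect both metals as hazardous waste.
- For a positive control, heat worms at 35 °C for an hour and let them recover for four to six hours. Include nontransgenic N2 worms, with and without metal, to measure gut autofluorescence.
- Score survival by touch, then immobilize 20 to 30 live worms per condition with levamisole on agarose pads. Image promptly, using one exposure that doesn't saturate your brightest experimental sample.
- In Fiji, outline each worm on the brightfield image, measure mean GFP and subtract the background. Code the filenames so that you measure blind, and record body area, since metals slow growth.

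Repeat on at least three days with independent populations, treating each day's mean as one replicate. Plot fold change against concentration with survival alongside, and analyze log intensities by ANOVA with day as a block. Compare the metals at both equal molarity and similar toxicity.

Expect much weaker induction than with heat shock, and possibly little with copper. If the heat control works but the metals look flat, check hsp-16.2 by qPCR, with mtl-2 to confirm cadmium uptake.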